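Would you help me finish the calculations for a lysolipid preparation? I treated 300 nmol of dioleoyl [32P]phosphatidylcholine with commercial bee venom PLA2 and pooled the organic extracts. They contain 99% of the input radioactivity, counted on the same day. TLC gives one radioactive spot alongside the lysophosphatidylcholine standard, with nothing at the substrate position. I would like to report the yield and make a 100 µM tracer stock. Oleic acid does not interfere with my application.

Data like yours arise when PLA2 removes the sn-2 fatty acid and leaves the labelled head group attached to the lysolipid. Each molecule of phosphatidylcholine gives one of radioactive lysophosphatidylcholine (LPC) and one of unlabelled oleic acid, so the counts move from one position on the plate to another.

That picture can be incomplete when the substrate is phosphatidic acid. Phosphatase activity in the venom preparation can remove the exposed phosphate from the resulting LPA, sending label into the water and leaving unseen monoglyceride. Your substrate and product are choline phosphodiesters, with no such exposed monoester, and essentially all your label was recovered as lipid. The ordinary calculation applies.

1. Subtract the plate background and divide the LPC signal by the total signal in its lane. With only one spot, this fraction is effectively one.

2. Multiply the starting amount by the fraction of counts extracted and by the fraction in LPC. Here, 300 nmol × 0.99 × 1 gives about 297 nmol. Your counts were taken on the same day, so decay makes little difference.

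3. Divide the amount by the desired concentration. For 100 µM, which is 100 nmol per mL, you need 2.97 mL, reduced in proportion to any extract already used for analysis.

4. Evaporate the solvent under nitrogen, add that volume of your buffer and mix thoroughly.

5. Count a measured aliquot to confirm that the film has dissolved. Divide its counts by the starting lipid's decay-corrected specific activity and by the aliquot volume to get the final concentration.

6. Freeze the stock in portions labelled with the concentration and counting date.

You can report essentially quantitative conversion, with about 99% recovery, and describe the preparation as LPC plus oleic acid.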